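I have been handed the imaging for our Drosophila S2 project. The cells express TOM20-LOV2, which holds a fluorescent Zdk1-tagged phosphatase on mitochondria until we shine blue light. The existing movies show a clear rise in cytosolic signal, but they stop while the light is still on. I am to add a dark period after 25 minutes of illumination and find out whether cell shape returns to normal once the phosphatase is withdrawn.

I need to establish that it really is withdrawn. LOV2 resets quickly, but this anchor tends to aggregate and may recapture poorly despite good release. That evidence comes from one cargo in human cells, so I will pilot our full exposure. For each cell, I will divide the bleach-corrected cytosolic fall in darkness by the rise in light, looking for values near one and relabelled mitochondria. If recapture fails, I will insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Perhaps only half will recover even then, so I will record double, score shape in recovering cells and report exclusions.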